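Etched enamel bearing a suitable peptide grows compact, aligned mineral rods over about six days in artificial saliva. Hurry it with a strongly supersaturated solution and the deposit can be disordered, probably through spontaneous precipitation. Useful structure often forms best under moderate conditions and deteriorates under forceful ones.

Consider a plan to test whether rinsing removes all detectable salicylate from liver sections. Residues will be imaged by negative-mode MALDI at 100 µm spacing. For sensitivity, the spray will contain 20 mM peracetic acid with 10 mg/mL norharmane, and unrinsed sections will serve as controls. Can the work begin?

A strong setting has been chosen without a milder comparison, so it may lie where quality is already declining. The additive stands where supersaturation did, and the matrix layer where the new enamel did, although their chemistry is different. At 20 mM, crystals are large and uneven, which probably helps explain why signal falls below that of plain matrix. Residual salicylate could go unseen, flattering the rinse.

Halving the additive is insufficient, since 10 mM still suppresses signal, while 1 mM offers little. The benefit sits close to 5 mM. First test 2, 3.5, 5 and 7 mM against plain matrix, using triplicate dried droplets of 1 mM salicylate on untreated liver. Put those sections under a polarizing microscope, and proceed with a concentration giving both fine, uniform crystals and a clear increase in intensity.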